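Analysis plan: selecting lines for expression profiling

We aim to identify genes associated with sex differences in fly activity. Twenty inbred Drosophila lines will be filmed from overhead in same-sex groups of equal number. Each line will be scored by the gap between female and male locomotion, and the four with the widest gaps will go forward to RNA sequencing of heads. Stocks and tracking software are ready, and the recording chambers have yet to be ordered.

Scores will come only from chambers with 3 mm internal height. Tighter ceilings alter female locomotion more than male locomotion, probably through body size, so we could end up sequencing the lines most sensitive to confinement. We will not sacrifice clearance to reduce identity swaps. Each video will contribute one mean per metric, which largely tolerates swaps, as we will check on a manually corrected subset. Rankings will be calculated for edge and centre separately because pooled values can mask effects. Support for 3 mm is limited to one strain, so especially large lines will be piloted at two heights before selection.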